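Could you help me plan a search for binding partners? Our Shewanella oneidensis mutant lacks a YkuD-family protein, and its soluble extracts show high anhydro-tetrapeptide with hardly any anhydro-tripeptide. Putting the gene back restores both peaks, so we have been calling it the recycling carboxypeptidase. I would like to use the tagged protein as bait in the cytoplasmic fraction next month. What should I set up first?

A pull-down now could give you partners from the wrong compartment. Turnover fragments reflect the wall's composition, so losing a periplasmic L,D-transpeptidase can produce your peaks, and complementation rescues either defect.

First, search your runs for UDP-MurNAc-tetrapeptide, whose buildup supports a missing cytoplasmic carboxypeptidase. Next, profile muramidase-digested walls, since depleted tripeptide stems and 3-3 links favor a transpeptidase. Then block fragment import by deleting ampG in parent and mutant. If their anhydro-tetrapeptide levels still differ, suspect the periplasm. Evidence across species is thin, so choose your fraction once these results agree.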